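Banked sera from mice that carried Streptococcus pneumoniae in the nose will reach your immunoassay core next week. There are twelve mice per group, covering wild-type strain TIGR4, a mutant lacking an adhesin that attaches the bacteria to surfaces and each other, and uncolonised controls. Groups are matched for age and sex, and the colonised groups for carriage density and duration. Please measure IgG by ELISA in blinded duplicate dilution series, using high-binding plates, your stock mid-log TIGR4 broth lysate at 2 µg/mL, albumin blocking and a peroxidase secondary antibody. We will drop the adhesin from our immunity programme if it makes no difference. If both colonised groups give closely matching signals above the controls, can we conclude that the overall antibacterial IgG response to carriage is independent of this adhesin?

Matching carriage density and duration removes my first worry, which is that the mutant might simply deliver less antigen. Saturation could also make unequal sera look alike, but the dilution series will expose any plateau, and the uncolonised controls will reveal background binding to the lysate or albumin. With twelve mice per group, the 95% interval on the difference will extend roughly 0.85 standard deviations either way, enough to exclude a large effect on whatever the plate measures.

What the plate measures, though, depends on the coating. Mid-log broth pneumococci are mostly free-living and rapidly dividing, whereas in the nose they live largely in attached aggregates and biofilms, with a different protein profile. An adhesin that binds bacteria to surfaces and each other helps establish that state. The mutant could therefore persist in equal numbers while showing the immune system a different set of antigens.

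If so, wild-type carriers would make IgG against both shared and biofilm-enriched antigens, while mutant carriers might make much less of the second kind. Broth lysate would capture antibodies to the shared antigens in both groups but offer little target for those that differ. The curves could then overlap, well above the controls, despite a real difference in the response. More mice or better replication would not recover antibodies whose targets are scarce on the plate, and the programme could lose the adhesin on a false negative.

I would not conclude from matching signals that the overall response is independent of the adhesin. They would show only similar IgG binding to broth-grown TIGR4 antigens. I am confident this blind spot is a real risk, although I cannot say whether it hides a difference in these sera. I would run the same dilution series in parallel on lysate from biofilm-grown TIGR4, coated at the same protein concentration, and keep the adhesin in the programme until that comparison is available.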